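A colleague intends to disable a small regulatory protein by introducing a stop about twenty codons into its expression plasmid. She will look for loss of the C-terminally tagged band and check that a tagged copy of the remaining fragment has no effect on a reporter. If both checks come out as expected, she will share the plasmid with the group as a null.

That label could send a fully active allele around the laboratory. Plasmid-expressed Puumala virus NSs stopped at codon 21 passes both checks and still inhibits its reporter. Whether or not the leftover peptide does that work, the test for her gene is the same. She should assay her exact allele, unfused and with downstream sequence intact, beside wild type, empty vector and a codon 2 stop checked by blot for shorter products. After an independent repeat, she should share it as null only if it behaves like the codon 2 construct.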